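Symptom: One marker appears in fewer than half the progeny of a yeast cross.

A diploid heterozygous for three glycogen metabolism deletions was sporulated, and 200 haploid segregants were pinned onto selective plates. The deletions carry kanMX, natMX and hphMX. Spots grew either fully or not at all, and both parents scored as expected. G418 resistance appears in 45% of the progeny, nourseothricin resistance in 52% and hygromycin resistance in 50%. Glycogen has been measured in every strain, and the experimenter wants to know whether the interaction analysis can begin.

Action: Go ahead with the plate genotypes and the ordinary checks.

Plate scoring calls for molecular confirmation of every segregant when a deletion is marked with dsdAMX. That marker is read on D-serine, where selection depends on nitrogen source and uptake, and miscalls can be frequent even when controls and ratios look right. All three markers in this cross confer antibiotic resistance, so that concern does not apply, and there is no reason to begin by typing the whole collection.

The 45% figure is also unremarkable. Among 200 progeny, anything from about 43% to 57% is compatible with 1:1 segregation.

1. Assign each strain its genotype from the G418, nourseothricin and hygromycin plates, and sort the strains into the eight classes.
2. Make the routine PCR spot-check on about 30 strains drawn from all classes, using the stocks that supplied the glycogen measurements. For each locus, use a flanking primer, a cassette primer and a native-gene primer that give a different product size for each allele. Run both parents and a no-template control alongside them.
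3. Repeat any reaction that fails. Restreak any strain that gives two bands, and check its ploidy.
4. Retest any mismatch from a single colony. Extend PCR to all 200 strains only at a locus where an error is confirmed.
5. Keep a record of the plate calls, the PCR results and the calls you finally use. Enter anything unresolved as missing, and recount the ratios if any call has changed.
6. Fit glycogen content to the three genotypes and their interactions as planned.

When you write up the work, state how many strains were checked. A clean set of 30 only bounds the error rate below roughly 10% at 95% confidence, so it guards against gross mistakes. Together with clear growth on standard antibiotics, it is a reasonable basis for proceeding.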